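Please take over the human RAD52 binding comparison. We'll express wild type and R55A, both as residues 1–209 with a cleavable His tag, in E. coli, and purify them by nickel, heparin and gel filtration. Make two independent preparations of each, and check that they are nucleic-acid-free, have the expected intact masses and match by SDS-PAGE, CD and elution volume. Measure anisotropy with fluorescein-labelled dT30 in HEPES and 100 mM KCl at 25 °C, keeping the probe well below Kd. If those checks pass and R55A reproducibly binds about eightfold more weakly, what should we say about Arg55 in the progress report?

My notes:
An eightfold shift only tells me about Arg55 if the two proteins are otherwise comparable. Residues 1–209 form an oligomeric ring, so faulty assembly could weaken binding indirectly, and bacterial nucleic acid could occupy the groove. Matching CD and elution volumes, correct masses and clean preparations would answer those concerns. It is also hard to imagine two independent mutant preparations each being seven-eighths inactive while passing everything.

Does the anisotropy midpoint track affinity? RAD52 binds single-stranded DNA tightly, so too much probe would turn the wild-type curve into a stoichiometric titration, but ours stays well below Kd. Fluorescein might move more freely on the mutant, which would change the plateau without moving the midpoint. A brightness change on binding would overweight one population, though it would have to differ drastically between the proteins to manufacture eightfold. Quoting concentration per ring or per subunit cancels in the ratio.

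The more interesting complication is that this domain has two DNA-binding surfaces, the inner groove containing Arg55 and an outer basic site. Anisotropy registers a probe held at either. The mutant's remaining binding could lean on the outer site, so the measured shift may understate the damage within the groove. A dT30 also spans several subunits, each carrying the substitution. Eightfold corresponds to about 1.2 kcal/mol at this temperature, but that belongs to the whole interaction and cannot be assigned to one contact. Neither point undermines the conclusion that the residue contributes, and losing a positive side chain beside the DNA backbone is a natural reason for weaker binding.

If the results come out as described, I am confident in writing that Arg55 contributes to single-stranded DNA binding by the RAD52 N-terminal domain, since R55A lowers apparent affinity for dT30 about eightfold in 100 mM KCl at 25 °C without detectably altering folding or assembly. The progress report needs no further experiment to support that sentence.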